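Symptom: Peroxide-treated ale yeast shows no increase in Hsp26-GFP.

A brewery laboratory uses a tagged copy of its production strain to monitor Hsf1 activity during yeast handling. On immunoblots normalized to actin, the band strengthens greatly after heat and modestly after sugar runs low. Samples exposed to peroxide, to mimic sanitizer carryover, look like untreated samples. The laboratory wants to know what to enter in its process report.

Likely cause: The monitor may be insensitive to this stress. Tagged Hsp26 and Btn2 can follow heat and glucose starvation while hardly reacting to peroxide. A synthetic heat shock element (HSE) driving lacZ can follow heat and peroxide while hardly reacting to starvation. Not every lab sees this split, so establish whether your ale strain shows it.

Remedy: Build HSE-lacZ and Btn2-GFP versions of the same strain, and qualify all three reporters against each handling stress. Work at OD600 0.2-0.8, because stationary cells already contain abundant Hsp26. Try several peroxide doses and times, including 3 mM for 30 minutes, and handle mocks identically. Express lacZ as activity per milligram of protein and GFP relative to actin, then divide treated by mock. From then on, monitor each stress with the reporters that reliably rise.

Reporting: Enter a lacZ-only response as candidate activation, and test whether mutating the HSEs abolishes it. Do not insist on a matching blot, since a rule of agreement could reject starvation as well as peroxide. If everything stays flat, write "activation not detected."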